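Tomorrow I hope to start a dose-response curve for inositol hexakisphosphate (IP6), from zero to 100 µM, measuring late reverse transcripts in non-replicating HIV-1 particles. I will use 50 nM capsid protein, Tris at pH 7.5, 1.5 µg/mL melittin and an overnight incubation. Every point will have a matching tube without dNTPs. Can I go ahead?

Carried-over plasmid is the obvious fear, but your tubes without dNTPs will reveal it.

Less obviously, you are varying one restraint on a structure that may have two. As long as the other holds, loosening yours does little. The protein vinculin illustrates this: two contacts keep it closed, and it will not form droplets with its partner talin when only one is weakened.

For your cores, IP6 is one restraint, and envelope left by gentle permeabilisation is possibly another. The bottom of your curve would be lifted, understating the need for IP6.

Change the melittin first. Although the evidence is only qualitative, doses under about 2.5 µg/mL at your input can give late DNA without IP6, so obtaining product is no assurance. Run 1, 2.5, 5, 10 and 20 µg/mL against zero and 40 µM IP6, with 10 as the likely working dose. Calculate the fold stimulation by IP6 at each. Build your full curve at a dose where stimulation has reached its upper plateau and the supplemented tubes still make plenty of DNA.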